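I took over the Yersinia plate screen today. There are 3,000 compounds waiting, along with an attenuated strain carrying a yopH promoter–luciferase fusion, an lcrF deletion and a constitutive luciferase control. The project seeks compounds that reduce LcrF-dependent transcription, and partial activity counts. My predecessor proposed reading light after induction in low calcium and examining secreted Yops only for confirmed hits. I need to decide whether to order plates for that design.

The mention of partial activity makes me pause. A yop reporter can overlook modest secretion inhibitors, because they reach the promoter only through feedback that seems to require about 70% inhibition. That figure is tentative, but my decision does not depend on it. This project is about transcription, which is what the reporter measures. A compound that partly inhibits LcrF needs no secretion feedback to lower the signal, so I will keep the design.

First, I will run vehicle and lcrF deletion wells to establish the window and the replicate noise, and check that the reader responds linearly over that range.

Next, I will grow the cells at 26 °C in low calcium, plate them with compounds at about 50 µM, and induce at 37 °C. Calling density-corrected luminescence R, I will score each well as 1 − (R_compound − R_deletion)/(R_vehicle − R_deletion). Anything clearly beyond the noise gets repeated and titrated.

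I will then drop compounds that impair growth or suppress the constitutive control, since toxicity and luciferase inhibition would both fool me.

Strong secretion blockers may also turn up, as they lower transcription indirectly. To separate them, I will retest hits at 37 °C in high calcium, where the apparatus assembles but secretion feedback is off. The deletion must read below vehicle there, or I cannot interpret an unchanged signal. Compounds active only in low calcium probably work through feedback, while those active in both conditions are my candidates.

For those candidates, I will measure native yop transcripts, unrelated genes and virulence plasmid copy number, because a general expression defect or plasmid loss could resemble LcrF inhibition.

Last, I will run gels of secreted proteins and test translocation into host cells, watching for toxicity, to learn what the reduced transcription achieves. Only confirmed hits need that work. I can order the plates.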